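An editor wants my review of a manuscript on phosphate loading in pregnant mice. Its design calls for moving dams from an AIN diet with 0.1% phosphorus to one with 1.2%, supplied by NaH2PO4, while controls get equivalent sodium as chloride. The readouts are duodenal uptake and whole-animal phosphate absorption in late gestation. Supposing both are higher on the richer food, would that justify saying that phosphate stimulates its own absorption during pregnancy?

The only supplement on the diet sheet is monobasic phosphate. The loaded dams therefore get extra acid along with their phosphate, and the sodium chloride given to controls does nothing to match it. That much is chemistry and holds in any animal.

It matters here because diets like this can raise uptake in rats, including in the duodenum, and an abrupt move from low-phosphate food is one of the circumstances in which they do. With all diets at pH 7.2, rat jejunal vesicles show no rise. My own suspicion is that acidity is behind the rise, but I would not ask the authors to accept that as established. The literature is also divided from one laboratory to the next, and pregnant mice, the duodenum and whole-animal absorption are all some distance from rat jejunal vesicles. They need to check with their own animals and readouts.

I will make these requests:

1. They should give the full composition of each diet and measure its pH in water slurries prepared identically.
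2. If the values differ, they should make a matched 1.2% diet on the same base. Using 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram should give about pH 7.2, which they must confirm against the control.
3. They should account for sodium and potassium across the diets, as this blend brings nearly 2% potassium.
4. They should feed small groups of dams the low-phosphate, original and matched diets side by side, keeping the gestational day of the switch, the feeding schedule and the sampling hour constant.
5. They should repeat both readouts in all three groups.

The rise may well survive, and if it does I will accept phosphate as its cause. I will recommend major revision, asking them either to add this comparison or to limit their claim to an effect of an NaH2PO4-supplemented diet.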